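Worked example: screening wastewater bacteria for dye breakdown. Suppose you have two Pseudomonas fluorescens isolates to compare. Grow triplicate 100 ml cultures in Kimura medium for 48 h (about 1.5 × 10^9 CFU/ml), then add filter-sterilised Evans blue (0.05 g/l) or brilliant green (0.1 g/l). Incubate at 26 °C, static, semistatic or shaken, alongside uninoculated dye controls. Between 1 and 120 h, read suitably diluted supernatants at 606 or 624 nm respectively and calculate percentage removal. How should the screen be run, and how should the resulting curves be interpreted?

Your readings measure colour leaving the supernatant, so it is worth asking how much dye the cells could simply hold. At this density you have roughly 0.3 to 0.5 g/l of dry biomass. Complete removal by sorption would therefore need around 100 to 170 mg of Evans blue, or 200 to 330 mg of brilliant green, per gram of cells. Evans blue carries four sulfonates and is repelled by the bacterial surface near neutral pH, so that loading is implausible. Cationic brilliant green binds better, but a rough uptake of tens of milligrams per gram would remove only about 5 to 30%. With the cultures already grown, this should appear mainly as an early step and would not explain extensive loss over days.

Culture pH also matters, because brilliant green forms a colourless carbinol as conditions become alkaline. Your uninoculated controls cover this provided their pH stays close to that of the cultures, so measure it and match them if it drifts.

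Run the screen as planned, adding a reading immediately after dosing. Centrifuge the samples, since filters can bind dye, dilute them in a consistent buffer and note the pellet colour. Calculate removal as 100 × (1 − sample absorbance/control absorbance), using the control for the same time and agitation. Read large, progressive loss with pale pellets as biological transformation, and rank the isolates by its rate and extent. Evans blue will probably clear best in static or semistatic flasks, because oxygen competes with azo reduction. If a curve drops within the first hour and then stalls with a strongly coloured pellet, extract the pellet before crediting that loss to metabolism. Report the results as decolourisation, since aromatic amines or leuco dye may remain after the colour has gone.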